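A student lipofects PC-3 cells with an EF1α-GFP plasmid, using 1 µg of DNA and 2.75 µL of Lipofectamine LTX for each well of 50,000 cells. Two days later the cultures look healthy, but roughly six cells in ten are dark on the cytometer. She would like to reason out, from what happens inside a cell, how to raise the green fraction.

PC-3 combines plentiful uptake with active DNA sensing. Write the positive fraction at dose D as U(D) × E(D), where U is the fraction receiving plasmid and E is their chance of expressing it. U saturates as D rises, whereas E probably falls as defenses engage. Beyond saturation, less DNA therefore gives more positives, and the optimum can lie tenfold lower. Hold lipid constant to support U, and omit carrier, which should count toward D. Compare 1, 0.5, 0.25, 0.1 and 0.05 µg, choosing the lowest dose on the plateau. This mechanism is unproven, so let the titration decide.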